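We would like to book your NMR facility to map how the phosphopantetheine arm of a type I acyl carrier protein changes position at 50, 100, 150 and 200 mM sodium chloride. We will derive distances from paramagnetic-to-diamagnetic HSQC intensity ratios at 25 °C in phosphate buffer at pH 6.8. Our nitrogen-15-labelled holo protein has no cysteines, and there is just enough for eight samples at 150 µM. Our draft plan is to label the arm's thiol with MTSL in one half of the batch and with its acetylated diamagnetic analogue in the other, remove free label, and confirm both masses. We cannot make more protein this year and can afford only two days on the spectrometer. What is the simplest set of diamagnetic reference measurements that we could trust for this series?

My first thought is that four salt concentrations with two labels fit eight samples neatly. But the intensity ratio only gives a distance if the reference differs in nothing except the unpaired electron.

The acetylated analogue usually meets that condition at an exposed cysteine, where the label's exact shape matters little. Here the label sits where the carrier protein holds its cargo. Replacing the nitroxide oxygen with an acetyl group could change how the arm docks, and therefore the shifts and exchange broadening of the very residues you want to measure. Type I carriers generally sequester cargo weakly, which reassures me somewhat, but transient surface contacts could still differ. Correct masses would not exclude that.

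Reducing MTSL with ascorbate gives a hydroxylamine, just one hydrogen different, in the same tube at almost the same concentration. Could that fail here? Ascorbate is a poor disulfide reductant, so the label should stay attached. Five equivalents is 5 × 150 µM = 0.75 mM, little beside even 50 mM salt, and a fresh, concentrated stock at pH 6.8 avoids appreciable dilution or pH change. Incomplete reduction remains possible, but I can check that.

Could one reference serve all four conditions? I would not trust it, because salt changes probe sensitivity and may change exchange broadening. Nor does time force that shortcut: 48 hours over eight spectra is six hours each, and two or three should suffice for a small protein at this concentration, even with a generous recycle delay.

I would therefore skip the analogue, label half the batch with MTSL, remove free label and confirm the mass. Make one sample per salt concentration, record its HSQC, reduce it in the tube while the next runs, and record it again with identical acquisition settings. That gives four matched references and leaves four samples' worth in reserve.

I am fairly confident these references will be sound. My two precautions are to confirm with short repeat spectra that recovery has plateaued, and to report the distances as averages weighted towards close approaches of an MTSL-loaded arm, which may behave differently from the free holo arm.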